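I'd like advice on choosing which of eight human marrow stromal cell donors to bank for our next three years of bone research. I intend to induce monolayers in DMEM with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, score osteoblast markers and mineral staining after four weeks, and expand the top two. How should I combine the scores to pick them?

Fix the medium before combining anything. Donors free phosphate from β-glycerophosphate at different speeds, starting over at each feed, and markers move with dose. Use 3 mM sodium phosphate at pH 7.4 for steadier exposure. Measure the deposits' molar calcium-to-phosphate ratio colorimetrically too. Well below 1.63, my bet would be precipitation, however handsome the stain. Not every lab sees the same thing, so confirm steady medium phosphate and a bone-like ratio with two donors first. Then bank the two with the strongest markers among those making bone-like mineral.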